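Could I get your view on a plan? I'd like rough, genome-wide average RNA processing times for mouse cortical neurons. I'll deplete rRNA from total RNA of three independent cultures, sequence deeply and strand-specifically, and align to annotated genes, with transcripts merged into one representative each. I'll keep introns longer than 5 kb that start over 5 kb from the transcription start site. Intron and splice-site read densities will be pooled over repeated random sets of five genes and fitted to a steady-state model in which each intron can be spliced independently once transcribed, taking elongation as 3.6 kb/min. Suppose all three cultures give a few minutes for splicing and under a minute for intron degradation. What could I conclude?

Let's start with our clock. The decline in coverage along a long intron reflects polymerase transit, which lets us convert the other densities into times. If all three cultures agreed on a wrong answer, we'd look for an error they share.

The assumed elongation rate is one, because every time scales inversely with it. If the true speed were 1.8 kb/min, our times would double. Changing their order of magnitude would take an implausible average speed.

Exon skipping could also distort the profiles by keeping upstream intron sequence attached for longer. However, although most genes have alternative isoforms, most individual splicing events join neighbouring exons. Skipping would have to dominate our pooled reads to overturn the average, which is unlikely.

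Finally, degradation time comes from a small difference between intron and splice-site densities, so a modest mapping bias could shift it appreciably. Hiding a lifetime of several minutes would take a much larger bias.

We can therefore conclude that, for long introns in expressed genes in these neurons, splicing takes a few minutes on average and excised introns are cleared faster, in roughly a minute or less. We'd report these as model-based averages assuming 3.6 kb/min, with degradation the less precise figure.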